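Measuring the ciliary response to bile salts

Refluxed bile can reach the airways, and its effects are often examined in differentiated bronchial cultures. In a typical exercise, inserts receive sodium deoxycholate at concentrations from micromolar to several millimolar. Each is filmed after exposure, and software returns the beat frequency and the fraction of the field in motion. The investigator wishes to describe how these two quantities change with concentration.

Largely dead epithelium can still produce a lively video. Active area and frequency share one optical signal, and both may climb again at lethal concentrations. A minimum area requirement therefore cannot establish that a frequency is meaningful.

Assess each filmed insert independently before drawing either curve. Sample the basolateral medium for lactate dehydrogenase (LDH) before recording. Afterward, wash, measure electrical resistance and perform a resazurin assay. Express the blank-corrected signal as a percentage of the blank-corrected vehicle signal for that donor and run.

Classify tissue as destroyed when low viability coincides with high LDH, a collapsed barrier or histological cell loss. Neither LDH nor resistance suffices alone. No viability limit is established, so begin at 50%, confirm it on pilot sections and hold it fixed.

Plot destroyed inserts with separate symbols, label them cytotoxic, and fit both curves without them. In living tissue, sparse activity represents real impairment and stays in the area analysis, although frequency requires visible beating above the noise floor. Finally, repeat the fits with limits of 30% and 70%, and with every insert.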